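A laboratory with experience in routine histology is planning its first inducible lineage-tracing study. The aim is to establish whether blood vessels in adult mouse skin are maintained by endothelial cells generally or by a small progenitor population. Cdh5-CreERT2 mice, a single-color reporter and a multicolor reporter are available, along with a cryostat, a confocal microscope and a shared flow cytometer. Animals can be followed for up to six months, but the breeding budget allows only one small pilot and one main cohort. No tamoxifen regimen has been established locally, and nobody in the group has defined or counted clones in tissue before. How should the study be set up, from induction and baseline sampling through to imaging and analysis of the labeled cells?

Label sparsely with the multicolor reporter and follow clone sizes over time. General maintenance predicts a single, gradually broadening size distribution, whereas rare progenitors predict a distinct minority of expanding clones.

In the pilot, test single tamoxifen doses of roughly 5, 25 and 75 mg/kg in eight-week-old mice, two or three per dose, with separately housed oil controls. Aim to label about 1% of endothelial cells, mostly isolated single cells.

For the main cohort, collect five or six mice at one week (baseline) and at one, three and six months, with uninduced controls at the end. Keep the skin site constant and record hair-cycle stage. Turnover is slow, so give EdU during each group's final week, since unchanged clones cannot distinguish the models if little has divided.

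Fix in 4% PFA for two hours and image ear whole mounts, or 100 µm sections for back skin, because thin sections fragment clones. Stain ERG in far red to count endothelial nuclei. Score only ERG-positive cells, because this driver can also label perineurial cells, whose tubular sheaths around nerves can pass for vessels. Check for these in the pilot by staining for CD31, which they lack, and neurofilament. Define clones beforehand as same-color cells within a distance chosen from pilot spacing, score blind, and record vessel type. Aim for 100 clones per mouse, treating mice as the replicates.

Sparse labeling can miss rare progenitors, so also give a few single-color mice five daily 75 mg/kg doses. A falling labeled fraction of CD31-positive, CD45-negative cells by flow between baseline and six months suggests an unlabeled source.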